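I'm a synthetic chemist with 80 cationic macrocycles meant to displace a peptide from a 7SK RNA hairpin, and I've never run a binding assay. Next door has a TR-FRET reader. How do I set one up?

Label both partners so that binding gives FRET and displacement lowers it.

1. Order FLAG-tagged peptide, a short Cy5-hairpin, europium anti-FLAG and white low-volume 384-well plates. Biotin-streptavidin can give bright, nonspecific signal that hides inhibitors with Tat peptide and TAR RNA, and might here too.
2. Prepare RNase-free 20 mM HEPES pH 7.5, 150 mM KCl, 1 mM MgCl2 and 0.01% Tween-20. Fold the RNA without magnesium (95 °C for two minutes, then ice).
3. Cross-titrate both partners from 1 to 100 nM with 2 nM europium anti-FLAG in 20 µL. After an hour, read 665/615 nm in time-resolved mode.
4. Choose the lowest concentrations giving fivefold over peptide-free wells, and confirm that unlabeled peptide competes and a binding-site mutant Cy5-hairpin loses most of the signal. If either fails, change the tag or RNA length.
5. Run duplicate threefold macrocycle dilutions from 30 µM, keeping DMSO at 1%.

Cations often bind any RNA, so retest hits with 100-fold excess tRNA over hairpin. Selective compounds keep their potency, while falling 615 nm counts suggest quenching.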